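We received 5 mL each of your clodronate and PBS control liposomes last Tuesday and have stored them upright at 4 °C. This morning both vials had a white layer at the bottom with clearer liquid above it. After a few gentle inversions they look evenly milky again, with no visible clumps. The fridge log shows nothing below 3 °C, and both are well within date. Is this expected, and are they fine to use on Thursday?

Yes, that's expected, and both vials are fine to use on Thursday. Liposomes are suspended particles that settle during storage, leaving a white layer under clearer liquid. Returning to an evenly milky suspension without clumps is exactly what they should do, and your fridge log gives no reason to suspect freezing.

Keep them at 4 to 8 °C until then, away from the back wall or cooling plate, where cold spots can freeze a vial and make the liposomes leak.

On Thursday, take them out about 30 minutes before dosing and let them reach room temperature on the bench. Invert gently until uniform, without vortexing or sonicating, and use them as supplied. Don't filter them, as that would remove or disrupt the liposomes. Withdraw aseptically, using separate needles and syringes for the clodronate and PBS vials, and return the remainder to the fridge afterwards.

They also settle in the syringe within minutes, which is an easy way to get uneven depletion across a group. Remix the vial before each draw and load one dose at a time. If a filled syringe has been waiting while you prepare an animal, roll and invert it a few times just before injecting.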